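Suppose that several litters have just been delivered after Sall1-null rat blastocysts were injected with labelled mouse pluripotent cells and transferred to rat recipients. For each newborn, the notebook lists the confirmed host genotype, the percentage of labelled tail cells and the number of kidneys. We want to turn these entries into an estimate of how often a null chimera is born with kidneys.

A pup enters the notebook only after surviving gestation. The number of rescues seen therefore equals the number formed multiplied by their probability of survival.

For rat donors in mouse hosts, that probability appears to approach zero after E14.5 at the roughly 30–40% tail chimerism needed for rescue, which forces collection at E13.5. These pups, however, are rat hosts carrying mouse cells, and that survival limit does not hold in this direction.

The ordinary calculation stands: rescue at birth equals live null chimeras with at least one kidney divided by all live null chimeras.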